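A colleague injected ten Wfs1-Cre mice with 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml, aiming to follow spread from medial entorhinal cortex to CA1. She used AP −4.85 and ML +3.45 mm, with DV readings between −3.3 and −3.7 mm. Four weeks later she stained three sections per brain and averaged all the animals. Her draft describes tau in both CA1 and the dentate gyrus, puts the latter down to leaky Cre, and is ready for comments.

The average combines injections that should have different destinations. At these AP and ML coordinates, DV −3.3 mm sends tau selectively toward CA1 and the subiculum, while DV −3.7 mm sends it to the dentate with weaker CA1 labeling. The expectation that Wfs1-Cre spares the dentate holds only dorsally, so her staining does not establish a leak. Deeper injections might recruit Wfs1 stellate cells that join the perforant path, although that is unproven.

The most important revision is to sort the animals. Someone unfamiliar with the hippocampal results should trace each injection's center and ventral reach on entorhinal images and label it dorsal or ventral. The two sets must then be reported separately.

She should also extend her three sections to a sagittal series from about 0.9 to 3.2 mm lateral. A cell body qualifies if its human tau signal is at least double that of negative neurons in the same image. Dividing by area gives a density for each subfield, and CA1 density minus dentate density gives one value per mouse. The prediction is above zero for the dorsal set and, more tentatively, below zero for the ventral set.

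Because the depth effect has little replication, she should claim no exact ratio or border. She can test it by injecting a Cre-dependent reporter at each depth in mice of the same age, co-staining for Wfs1 and reelin, and following axons to CA1 stratum lacunosum or the dentate molecular layer.

The claim of transfer needs two more checks. Brains taken at one week should show tau mainly in entorhinal neurons. In situ hybridization should find transgene RNA in few of the tau-positive CA1 cells, a necessary control since CA1 also expresses Wfs1. Tau in dentate somata, which lack Wfs1, actually helps her case.

For her CA1 question, the next cohort should all be injected at −3.3.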